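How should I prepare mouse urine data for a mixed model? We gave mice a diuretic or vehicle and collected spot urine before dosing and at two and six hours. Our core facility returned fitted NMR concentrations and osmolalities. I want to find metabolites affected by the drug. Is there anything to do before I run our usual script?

If your script divides by osmolality, first establish which metabolites actually dilute. Your drug thins the urine, and with fivefold dilution, an unchanging noise floor becomes a fivefold "drug response." Switching to creatinine or probabilistic quotient normalization leaves the same problem.

Start with the treated animals' weakest spectra and confirm that the fitted peaks are real. For each arm and time, count results beneath the quantification limit. Discard metabolites that fail widely, or compare them only where measurable. A few low measurements can stay, flagged, but censor nondetects instead of substituting a number.

Then regress log raw concentration on log osmolality, both overall and within each arm and time, since real induction can flatten the pooled fit. Slopes around one justify taking log(concentration/osmolality). Nearly constant signals with slopes around zero should be documented and analyzed undivided. There is no established boundary, so look at the error bars.

Finally, reinspect hits that track 1/osmolality. Spot samples cannot tell you whether the total amount excreted changed.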